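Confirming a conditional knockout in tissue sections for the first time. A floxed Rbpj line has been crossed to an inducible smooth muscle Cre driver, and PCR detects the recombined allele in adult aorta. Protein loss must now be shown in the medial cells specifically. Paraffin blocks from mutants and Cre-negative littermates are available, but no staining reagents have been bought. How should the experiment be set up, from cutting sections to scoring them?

I'd use immunofluorescence for RBPJ and smooth muscle actin (SMA). Buy rabbit anti-RBPJ (Cell Signaling, clone D10A4), Cy3-conjugated anti-SMA (clone 1A4) and an anti-rabbit Alexa Fluor 647 secondary, since elastin autofluoresces least in far red. D10A4 detects total RBPJ, whereas staining with rat clone T6709 can track Notch activation, making resting cells look deleted. That may not hold in every tissue, so check that your antibody clearly stains Cre-negative medial nuclei.

1. Cut 5 µm cross sections at three levels from about five mice per genotype, ideally all tamoxifen-treated at least two weeks before collection. Mount both genotypes on each charged slide.
2. Bake for an hour at 60°C, dewax and rehydrate.
3. Retrieve in pH 6 citrate at 95°C for 20 minutes. Hard boiling lifts aortic sections.
4. Block for an hour in 5% goat serum with 0.1% Triton.
5. Apply anti-RBPJ overnight at 4°C. First titrate 1:100, 1:400 and 1:1,000 on controls, including a section without primary.
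6. Wash, add secondary and anti-SMA at 1:500 for an hour, wash again and mount with DAPI.
7. Image with fixed settings and score at least 200 medial nuclei per mouse, blinded. Compare percentages of RBPJ-positive nuclei, treating each mouse as one replicate.

Define the media by its elastic laminae, because SMA may fall after deletion. Endothelial and adventitial nuclei should stay positive, providing your internal control.

If the signal is weak, try pH 9 retrieval, then tyramide. If autofluorescence dominates, switch to HRP polymer and DAB.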